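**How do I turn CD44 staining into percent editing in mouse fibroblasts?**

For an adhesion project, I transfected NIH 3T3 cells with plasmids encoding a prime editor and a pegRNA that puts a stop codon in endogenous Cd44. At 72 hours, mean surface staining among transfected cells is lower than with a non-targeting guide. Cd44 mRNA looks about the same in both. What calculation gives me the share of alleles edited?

Most people would start with one minus the ratio of the two staining signals. That measures protein reduction, but it may overstate editing. With reporters, simply bringing a nickase to the gene can lower protein without an edit or any fall in mRNA. Your non-targeting guide never brings the editor to Cd44, so it would miss this. Evidence at endogenous genes is thinner, so check in your own cells.

Repeat the experiment with editor plus non-targeting guide (N), editor plus pegRNA (P), and the same pegRNA plus Cas9 H840A that has no reverse transcriptase (K). At 72 hours, split the transfected cells from each group between staining and amplicon deep sequencing.

Your answer is the proportion of aligned reads containing precisely the designed change. Count indels separately.

Using normalized staining, 1 − K/N measures background, and 1 − P/K approximates the loss associated with editing. That approximation hasn't been validated, so trust the reads if they differ. Before drawing conclusions about adhesion, confirm the knockout in homozygous clones verified by sequencing.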